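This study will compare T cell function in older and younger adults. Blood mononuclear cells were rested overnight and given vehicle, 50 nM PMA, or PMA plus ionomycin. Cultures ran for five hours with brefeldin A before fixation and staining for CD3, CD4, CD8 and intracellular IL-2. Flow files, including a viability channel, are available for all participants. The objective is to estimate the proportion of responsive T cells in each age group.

Intracellular IL-2 accumulates when a cell transcribes and translates the gene while secretion is blocked. Strong transcription requires calcium-dependent NFAT together with NF-κB and AP-1, so ionomycin supplies an input that PMA lacks.

Assuming a need for ionomycin would be misleading if the endpoint were IκBα loss or p65 phosphorylation at 30 minutes. At that early step, PMA by itself activates essentially the whole T cell population. Our endpoint is cytokine production at five hours, so the conventional combined stimulus is the appropriate basis for analysis.

We will gate live, single CD3-positive cells and set the IL-2 threshold using each participant's vehicle sample. The primary outcome will be the percentage positive with PMA plus ionomycin minus the percentage positive with vehicle. Age groups will be compared with the participant as the unit of analysis, and the difference reported with a confidence interval.

The PMA-only condition will be summarized descriptively. A low IL-2 frequency there is expected and will not trigger exclusion or troubleshooting.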